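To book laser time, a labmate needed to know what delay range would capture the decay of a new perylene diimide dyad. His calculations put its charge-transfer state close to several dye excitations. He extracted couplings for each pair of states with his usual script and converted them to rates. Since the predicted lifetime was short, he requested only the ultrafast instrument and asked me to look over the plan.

His window could end long before the signal decays. With local excitations nearby, pairwise analysis can exaggerate the recombination coupling 30- to 100-fold, shortening the predicted lifetime by three or four orders of magnitude. The predicted rise is safer, since separation couplings err by up to roughly threefold in either direction. Neither a clean-looking charge-transfer state nor a remote ground state protects him, because any stray transition charge gets multiplied by the gap.

I recommended multistate fragment charge difference. He should assemble one donor-minus-acceptor charge matrix covering the ground, charge-transfer and local states, including the bright dye excitation. Its eigenvectors divide into neutral and transferred sets, with eigenvalues around 0 and ±2. Rotating the Hamiltonian onto them and rediagonalizing each set leaves the couplings between sets. He should repeat with more states until recombination stops changing, then update the rates.

Reports differ on how widely this problem occurs, and inverted-region rates also depend sharply on energetics. He should compare both predictions and check for surviving signal at long delays before booking.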